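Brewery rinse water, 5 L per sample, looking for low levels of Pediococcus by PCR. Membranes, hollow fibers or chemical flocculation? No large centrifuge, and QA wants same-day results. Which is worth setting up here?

Set up membrane filtration. Rinse water is usually clean enough to pass 5 L through one 47 mm filter, and you need only a vacuum source and a microcentrifuge. Hollow fibers earn their cost at tens of liters or with persistent clogging, but leave an eluate that needs concentrating again. Flocculation is awkward without a large centrifuge, and its recovery shifts with pH and cleaning residues.

Use a 0.45 µm PES membrane in a sterile disposable funnel, allowing roughly 15 to 45 minutes. Polycarbonate at 0.4 µm releases cells more readily but clogs sooner. If yeast or haze slows things down, split the sample across two membranes, since a prefilter can trap the Pediococcus clumps you want. Collect with thiosulfate if you use chlorine or peracetic acid, and finish by rinsing the membrane with 50 to 100 mL of sterile buffer.

Put the whole membrane into a bead tube and beat it, because Pediococcus has a tough wall. Purify with an inhibitor-removal kit, elute in 50 µL and run 5 µL in duplicate or triplicate with an internal amplification control. Expect results in four to five hours.

Each well represents only 500 mL before losses, so a realistic detection limit is tens to hundreds of cells per sample. Establish yours by spiking real rinse water with about 10, 100 and 1,000 cells, and include a filtered blank in each batch.

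Agree with QA beforehand on what a positive means, because PCR also detects cells killed by cleaning. PMA treatment reduces that signal but is unreliable at very low counts. I'd filter a second sample and incubate it anaerobically on MRS or NBB at 25 to 28 °C for about a week, acting provisionally on the same-day PCR. If QA needs to detect just a few live cells, you will need two to three days or more of enrichment before PCR.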